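A fluorescent dot of gephyrin, a scaffold protein, is the customary proof of an inhibitory synapse. Yet some real synapses show none, more often on cell bodies than on dendrites, so requiring it shrinks the cell body's share. Whenever a compulsory trait is merely common, the subgroup lacking it gets undercounted.

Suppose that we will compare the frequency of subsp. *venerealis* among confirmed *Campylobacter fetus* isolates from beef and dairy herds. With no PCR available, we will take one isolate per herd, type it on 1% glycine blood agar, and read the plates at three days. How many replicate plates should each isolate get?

Here too, membership hangs on one trait, so exceptional members will be consistently left out.

| Part | Synapses | Isolates |
|---|---|---|
| Target | Inhibitory synapse | Subsp. *venerealis* |
| Required trait | Visible gephyrin | Inhibition at 1% |
| Missed cases | Gephyrin-poor contacts | Tolerant strains, including biovar intermedius |
| Distortion | Cell body's share falls | *Venerealis* frequency falls |

If tolerant strains are commoner in one herd type, the comparison will be skewed too. Extra plates at 1% would repeat the error.

The synapse count needs another marker, whereas this test can use another cutoff. Because *venerealis* can tolerate 1.1% glycine, call subsp. *fetus* only on growth above that. Use duplicates at each of several concentrations, with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% as an unvalidated starting set. Include genetically typed *fetus*, classical *venerealis* and intermedius controls, of which only *fetus* should grow above 1.1%, and report the identifications as presumptive.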